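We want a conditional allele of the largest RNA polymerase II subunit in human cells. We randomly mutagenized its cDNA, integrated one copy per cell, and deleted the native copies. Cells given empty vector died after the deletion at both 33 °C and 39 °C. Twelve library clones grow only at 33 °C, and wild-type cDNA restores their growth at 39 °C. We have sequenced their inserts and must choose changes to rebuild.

Growth fails in the heat when a needed protein stops working or when a missing protein becomes needed. The second route is why an open gene search keeps truncations and genes dispensable at 37 °C. However, it requires that cells lacking the protein survive in the cool.

Here, the empty-vector cells died at 33 °C. Each surviving insert must therefore supply function at that temperature, so the usual reasoning holds. Prioritize conserved missense changes likely to destabilize the subunit, rebuild them singly, and compare growth at both temperatures.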